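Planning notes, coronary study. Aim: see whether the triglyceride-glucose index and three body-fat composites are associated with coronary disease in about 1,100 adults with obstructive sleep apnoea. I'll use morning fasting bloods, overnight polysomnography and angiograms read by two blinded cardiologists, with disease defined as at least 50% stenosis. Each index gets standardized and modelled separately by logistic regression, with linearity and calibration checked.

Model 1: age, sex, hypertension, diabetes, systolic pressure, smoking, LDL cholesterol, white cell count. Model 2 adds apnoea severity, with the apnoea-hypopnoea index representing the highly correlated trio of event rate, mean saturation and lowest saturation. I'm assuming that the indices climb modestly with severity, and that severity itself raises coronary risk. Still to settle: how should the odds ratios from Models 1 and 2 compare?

Logistic regression credits an index with some of the risk from any correlated predictor left out. Since severity rises with the indices and raises coronary risk, Model 1 includes part of its effect, and Model 2 removes the part captured by the apnoea-hypopnoea index. Adding a risk factor can also push odds ratios away from 1 without any confounding, but that should be smaller here unless severity is a very strong predictor. Using one sleep measure avoids collinearity within the trio.

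I expect Model 2's odds ratios to be slightly lower, for illustration 1.50 per standard deviation falling to roughly 1.40–1.45. Any substantial association should persist, and I'll report both models side by side.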